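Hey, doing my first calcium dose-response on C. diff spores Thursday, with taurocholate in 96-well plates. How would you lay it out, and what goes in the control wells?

I'd run a twofold calcium series at a fixed 10 mM taurocholate in 50 mM HEPES, 100 mM NaCl, pH 7.5. Avoid phosphate, which precipitates calcium, and rich media, which contain co-germinants.

Use rows B to D for triplicates, with 200 µL per well and spores at a final OD600 near 0.5:

1. Columns 1 to 8 get taurocholate plus CaCl2, from 50 mM down to about 0.4 mM.
2. Column 9 gets taurocholate alone, your baseline with no added calcium.
3. Column 10 gets 50 mM calcium alone, which shouldn't trigger germination.
4. Column 11 gets buffer alone, to show settling and drift.
5. Column 12 gets taurocholate plus 30 mM glycine, your positive control.

Repeat the layout without spores in row E to provide blanks and reveal any precipitation. Use ordinary buffer without EGTA throughout, including the controls. Germination seems to need a trace of calcium even with glycine as the co-germinant, so a chelator can block it altogether.

Wash the spores well in water beforehand. Prewarm the plate and reader to 37°C, add spores last with a multichannel, and immediately start reading every minute for 60 to 90 minutes. Normalise each well to its first reading and plot the maximum rate of fall against calcium. Full germination usually drops the OD by roughly half, which you can confirm by phase contrast.

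If taurocholate alone gives a substantial drop, rewash the spores and use fewer, since germinating spores release their own calcium. Keep spare spores to repeat with closer spacing around the midpoint.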